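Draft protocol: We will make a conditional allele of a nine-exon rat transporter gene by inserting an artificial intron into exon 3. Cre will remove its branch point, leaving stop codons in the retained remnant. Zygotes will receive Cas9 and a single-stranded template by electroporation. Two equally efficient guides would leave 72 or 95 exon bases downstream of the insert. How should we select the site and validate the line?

Comments: The switch disables one end of an intron while leaving the other active. A donor deprived of its usual partner can use the next available acceptor, removing everything between them.

Here it could join exon 4, discarding the stops and the rest of exon 3. Losing 72 bases preserves the frame, so a supposed knockout might still make a working transporter. In mice, such skipping can affect some transcripts before Cre and essentially all afterwards. Findings elsewhere are mixed, so in your rats it is a suspicion to test.

1. Choose the 95-base site, confirming that the skipped message meets an early stop.
2. Run RT-PCR from exon 2 to several downstream exons in wild-type, unrecombined and recombined animals. Sequence the bands, including faint ones, looking for a product 95 bases short.
3. Quantify the junction of exons 3 and 4 alongside a distant junction, which alone could look normal. Relative to wild type, a lower value at the nearer junction supports skipping.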